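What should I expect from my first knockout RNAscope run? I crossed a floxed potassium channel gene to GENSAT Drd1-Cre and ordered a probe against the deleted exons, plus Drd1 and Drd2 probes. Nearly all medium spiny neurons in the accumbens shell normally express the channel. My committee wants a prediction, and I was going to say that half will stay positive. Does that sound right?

Prepare for only about a quarter staying positive, too. That driver can deplete the message in most shell D2 neurons along with D1 neurons. This rests on one gene, so yours could still be selective.

To find out, hybridize Cre-negative and germline-null sections beside your conditionals. The first shows whether D2 cells were really spared. The second reveals background, since even a deletion-directed probe can mark around a fifth of null cells. For each type, calculate (conditional − null)/(Cre-negative − null) from the positive fractions. Selectivity means roughly zero for D1 and one for D2.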